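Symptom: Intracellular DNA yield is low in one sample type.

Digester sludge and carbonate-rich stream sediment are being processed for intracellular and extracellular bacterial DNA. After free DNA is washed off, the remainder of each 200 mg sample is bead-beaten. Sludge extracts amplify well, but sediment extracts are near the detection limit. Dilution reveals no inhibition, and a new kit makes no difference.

**Likely cause:** Sediment may be trapping DNA or protecting cells, outweighing the benefit of including attached bacteria. Staying within the kit's capacity does not prevent this. Good sludge results offer no reassurance, since sludge, soil and compost often benefit from retained solids.

**Remedy:** Remove the particles before lysis.

1. Suspend fresh sediment gently in 800 µL of 0.12 M sodium phosphate (pH 8) with 50 mg acid-washed polyvinylpolypyrrolidone.
2. Clear it at 500×g for 10 minutes at 4 °C. Wash twice more with 400 µL.
3. Pellet the pooled supernatants at 10,000×g for 30 minutes at 4 °C.
4. Lyse this pellet only, reserving the liquid for extracellular DNA.

**Verification:** This does not work in every laboratory. For each matrix, seed replicates with distinguishable gram-positive and gram-negative cells, roughly 10^7 each, 15 minutes before washing. Compare pellet, solids and their mixture in the same buffers by digital PCR, dividing total eluted copies by input. Exclude solids, or extract them separately, whenever the mixture trails the pellet. Confirm with native 16S yields and profiles.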